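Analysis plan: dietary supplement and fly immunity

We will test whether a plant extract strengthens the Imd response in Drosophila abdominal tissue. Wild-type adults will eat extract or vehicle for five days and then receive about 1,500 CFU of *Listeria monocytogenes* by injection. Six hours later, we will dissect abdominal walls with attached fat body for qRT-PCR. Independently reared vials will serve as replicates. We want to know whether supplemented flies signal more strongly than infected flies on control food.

**Primary outcome.** We will base the conclusion on *Attacin D* (*AttD*). In this infection it relies on Imd alone and can exceed the normal infected level. The customary markers, *DptA* and *DptB*, can remain unchanged even when an Imd inhibitor is lost, as also happens after a heavy *Providencia rettgeri* infection. They could therefore miss an extract that relieves inhibition. Diptericin will only document induction, and its agreement will not be required.

**Calculation.** Both diets will include unchallenged flies. For each sample, ΔCt will be the target Ct minus the Ct of a reference gene unaffected by diet or infection. We will subtract the mean ΔCt of infected vehicle-fed flies and present 2^(−ΔΔCt) with confidence intervals.

**Sensitivity check.** Support for this choice comes from two genetic regulators, and laboratories have had mixed results. We will therefore verify it in our dissected material using infected *pirk* mutants and matched wild type. If the mutants show no excess *AttD*, we will lower the dose or change transcripts before interpreting a negative result for the extract.

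**Pathway check.** We will confirm that induction disappears in *Relish* mutants and persists in *spätzle* mutants. Shared Toll input matters because it can mask the loss of a repressor, such as Pickle, that acts on transcription driven by Relish alone. Any change of stimulus will require repeating this check. Even *AttD* depends on both pathways after a mixture of heat-killed *Escherichia coli* and *Micrococcus luteus*.

**Interpretation.** Reproducibly higher *AttD* will support a stronger Imd response. We will not use *Defensin* to distinguish mechanisms, because it depends on Imd alone with *Listeria* and lacks the dual input that makes it informative with *P. rettgeri*. We will repeat any positive result in a second genetic background, since strain differences can affect an individual peptide gene.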